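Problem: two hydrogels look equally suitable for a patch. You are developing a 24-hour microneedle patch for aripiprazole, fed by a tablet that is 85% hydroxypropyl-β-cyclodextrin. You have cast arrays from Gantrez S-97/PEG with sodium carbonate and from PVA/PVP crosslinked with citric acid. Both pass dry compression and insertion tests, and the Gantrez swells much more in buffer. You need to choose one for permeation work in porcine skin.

Start with PVA/PVP, and confirm the choice under your own tablet. As the tablet dissolves, it soaks the gel in concentrated cyclodextrin. This can make Gantrez/PEG needles leave their tips in skin by 24 hours, whereas citric-acid-crosslinked PVA/PVP can come out whole. Dry tests never create that exposure, and extra swelling does not guarantee extra delivery.

1. Keep each hydrogel in skin under the aripiprazole tablet for 24 hours.
2. Run matched tablets with glucose replacing the cyclodextrin.
3. Before wiping, magnify both array and skin. Match material in the pores against shortened needles before calling it drug.
4. For each replicate, report tip loss as 100 × needles missing tips / needles originally present.
5. Compare permeation only among pairings removed intact.

If tips detach only with cyclodextrin, change the hydrogel, since the drug needs its solubiliser. If they also detach with glucose, investigate curing, swelling and handling. The evidence for this incompatibility is limited and qualitative, so let your own counts decide.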